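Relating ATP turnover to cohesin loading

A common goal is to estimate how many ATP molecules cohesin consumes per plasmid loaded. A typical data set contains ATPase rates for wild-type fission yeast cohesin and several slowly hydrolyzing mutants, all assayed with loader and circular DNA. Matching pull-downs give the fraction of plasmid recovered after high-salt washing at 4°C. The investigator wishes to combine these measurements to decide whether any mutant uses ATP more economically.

Incubate the washed beads in high salt at 32°C for 60 minutes before measuring the DNA used in this calculation. Cohesin awaiting hydrolysis forms a gripping intermediate in which the loader and Smc3 enclose DNA ahead of ring entry. Like the finished product, it retains circles in cold salt and loses them upon linearization. Counting it inflates the yield of slow mutants and makes them look economical. Extended warming removes it and largely preserves completed complexes.

To obtain suitable data, quench each reaction in cold buffer containing 750 mM NaCl and collect cohesin at 4°C. Use nucleotide-free solutions from the quench onward. Give one cold wash at 750 mM NaCl and three at 500 mM. Divide the beads equally in 500–750 mM NaCl, warming one portion and leaving its partner on ice. Reserve both supernatants, repeat the cold high-salt wash, rinse at roughly 100 mM NaCl and elute. Process no-nucleotide and ADP·BeF₃ controls in the same way.

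If W and C are the amounts of DNA in the warm and cold eluates and I is total input, completed loading is L = 2W/I. Total salt-resistant entrapment, 2C/I, is listed separately. The gap between them includes both intermediate and any loaded complexes lost during warming. With L₀ as the no-nucleotide value and amounts in moles, the apparent cost is:

ATP per plasmid = ATP hydrolyzed during the reaction ÷ [(L − L₀) × I]

Do not calculate this ratio when L is indistinguishable from background.

A valid assay keeps cohesin on the beads, releases undegraded DNA, and preserves most wild-type ATP signal while the analog signal sinks toward background. Linearization should release what remains. Support for the procedure is limited to structural and retention evidence from fission yeast, and the hour is not an established optimum. For each mutant or preparation, follow retention over time to confirm that the unstable signal has finished falling.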